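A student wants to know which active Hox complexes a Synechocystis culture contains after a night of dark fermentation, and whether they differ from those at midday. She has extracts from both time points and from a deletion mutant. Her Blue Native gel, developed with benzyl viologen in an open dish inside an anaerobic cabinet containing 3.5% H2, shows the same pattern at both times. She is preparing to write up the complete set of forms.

She should stain a fresh gel under 100% H2 and base her inventory on that.

**1. Why might her present list be incomplete?**

Dissolved hydrogen is approximately 0.8 mM × 0.035, or 28 µM, about a thirtieth of the level under pure gas. Complexes tolerate this unequally, so a major form could be invisible in both lanes, along with any change in it.

**2. What exactly should she do?**

She should run equal loads of all three extracts, chilled and anoxic. Inside the cabinet, she seals the gel in a gas-tight vessel with anoxic buffer and 1 mM benzyl viologen. She flushes it with pure hydrogen at a vented station, maintains that gas, and photographs until bands stop appearing. Those absent from the mutant go for mass spectrometry.

**3. What use is cabinet gas now?**

A duplicate matched for load, dye and time identifies forms needing high hydrogen, a useful check since the supporting evidence covers just one enzyme. Pure hydrogen shows what can be active, while questions about activity in cells require lower pressures.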